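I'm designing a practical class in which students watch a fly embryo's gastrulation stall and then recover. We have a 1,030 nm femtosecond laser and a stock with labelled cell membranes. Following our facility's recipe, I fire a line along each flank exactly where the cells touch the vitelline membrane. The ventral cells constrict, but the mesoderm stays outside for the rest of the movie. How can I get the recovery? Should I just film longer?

Move the focus 2–5 μm below the tissue surface, keeping your other settings. Your present focus at the interface makes bonds that last through the normal invagination period, so waiting is unreliable. Deeper spots should resist initially and then detach, allowing movement to return toward normal. Have students make a kymograph across each line and mark when ventral motion resumes. Even one freed side can permit delayed invagination. This is a rule of thumb with no established holding time, so rehearse beforehand and leave slack in the timetable.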